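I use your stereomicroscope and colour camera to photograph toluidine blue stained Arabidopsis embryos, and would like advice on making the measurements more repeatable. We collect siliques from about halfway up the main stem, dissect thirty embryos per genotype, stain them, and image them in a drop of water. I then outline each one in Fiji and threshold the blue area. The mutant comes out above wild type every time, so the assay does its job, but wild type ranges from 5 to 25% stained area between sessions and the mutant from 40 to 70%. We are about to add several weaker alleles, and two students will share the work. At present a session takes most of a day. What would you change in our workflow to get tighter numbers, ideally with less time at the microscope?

I would tighten staging first. Stem position gives variable ages, and wild-type embryos only start excluding dye around mid torpedo and keep tightening afterwards, so younger batches stain more.

- Tag flowers at opening. Stain a wild-type age series once to find when embryos fill the seed and exclude dye but have not dried. Use that age, checking that each allele has reached the same stage.
- Discard nicked embryos, move the rest in small baskets, and time staining and rinsing exactly.
- Fix lighting, exposure and white balance, photograph embryos in groups, and replace hand outlining with one Fiji macro.
- Have both students score all genotypes blind, with wild type and mutant in every session, treating parent plants as replicates.

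Staining dark-grown seedlings is quicker, but keep it as supporting evidence, since they can leak even when the embryos were sound.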